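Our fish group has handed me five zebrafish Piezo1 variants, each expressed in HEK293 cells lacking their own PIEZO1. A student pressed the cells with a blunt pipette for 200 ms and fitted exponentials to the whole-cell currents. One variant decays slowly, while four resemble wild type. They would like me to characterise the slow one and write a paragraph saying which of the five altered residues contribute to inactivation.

The four apparent negatives need as much work as the hit. A parked pipette holds its position, but the cell relaxes and the force drops. Channels probably close as that stimulus fades, so even a variant that barely inactivates could give a normal time constant. More poked cells would leave the bias intact.

My plan covers all five variants and matched wild type.

1. I will use cell-attached pressure clamp, with a high-potassium bath to zero the resting potential and the patch at −60 mV. First I must confirm that the fish channel responds well to stretch.
2. I will apply 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Each follows one second at +5 mmHg, and I will allow up to ten seconds for recovery.
3. To detect sensitivity shifts, I will fit normalised peaks with I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 gives half activation and k sets the slope.
4. I will average peak divided by end-of-step current over three near-saturating pressures, probably −50 to −60 mmHg, and compare statistically with wild type. Roughly 5 is typical and 2 suggests impairment, although fish may differ.
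5. Patches adapt too, so I will give a −60 mmHg test, allow recovery, and repeat it immediately after 500 ms at −20 mmHg. Conditioned peak divided by unconditioned peak gives availability. Inactivated channels resist reopening, whereas deactivated ones respond.
6. I will deliver six 250 ms pulses at −60 mmHg, varying gaps from 50 to 1000 ms between trains. Stable peaks would mean little inactivation or very fast recovery.

I will call a variant normal only if decay and availability both match wild type. Evidence across laboratories is mixed, and poke and stretch may gate differently, so I will compare both datasets and name the stimulus in each conclusion.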